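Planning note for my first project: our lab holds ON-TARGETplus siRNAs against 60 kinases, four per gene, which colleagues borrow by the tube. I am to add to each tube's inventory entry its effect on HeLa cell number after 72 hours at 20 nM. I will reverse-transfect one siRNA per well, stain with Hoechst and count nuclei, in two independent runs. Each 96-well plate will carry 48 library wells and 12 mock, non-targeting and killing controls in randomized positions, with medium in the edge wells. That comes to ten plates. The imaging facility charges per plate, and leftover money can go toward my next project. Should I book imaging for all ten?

Your plate count is right. Sixty kinases with four siRNAs each give 240 tubes, which fill five plates per run at 48 per plate. The 12 controls complete the inner 60 wells, and two runs make ten plates.

The largest saving would come from pooling each gene's four siRNAs, or testing just one, which would cut the job to four plates or fewer. That would work if siRNAs against the same kinase were interchangeable. However, they differ in knockdown efficiency, and each has its own seed sequence that can repress unrelated transcripts and alter growth. The ON-TARGETplus modifications reduce those effects without abolishing them. One tube could halve cell number while its three neighbours do nothing, and since colleagues borrow individual tubes, a gene-level value would mislead them.

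Off-target effects would be a concern if you were claiming that a kinase is required for growth. Your entry only records what that tube does to HeLa cell number at 20 nM after 72 hours, so they are properly part of the result. A finding of no effect is also useful to a borrower.

You could save plates by dropping the second run, but each tube would then rest on one well, with no way to distinguish a pipetting failure from a real effect. Filling the edge wells would expose a three-day growth assay to evaporation and temperature gradients. As designed, the killing controls reveal failed transfection, the mock and non-targeting wells provide baselines on every plate, and randomization limits positional bias. Counting Hoechst-stained nuclei directly measures the quantity you were asked for.

None of these savings is worth the risk of unreliable inventory entries, and I see no flaw that calls for extra work. Book all ten plates and run it as planned.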